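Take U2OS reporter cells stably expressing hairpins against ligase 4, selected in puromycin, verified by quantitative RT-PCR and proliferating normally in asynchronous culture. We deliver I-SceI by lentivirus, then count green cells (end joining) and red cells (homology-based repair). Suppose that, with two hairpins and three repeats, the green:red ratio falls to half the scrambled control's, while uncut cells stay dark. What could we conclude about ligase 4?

A cell carrying the hairpin has lived with reduced ligase 4 message throughout selection, long enough for existing protein to turn over and be diluted. After transduction, it waits hours for I-SceI to appear, and the hairpin remains expressed, so the cell should still be depleted when its reporter is cut. Ku binds the ends within seconds, but sealing is now slower. Ends that linger have more opportunity to be resected and repaired through homology. Either productive outcome leaves a lasting sequence change, so the color counted days later records that earlier decision.

The cell's position in the cycle could also matter, because extensive resection occurs mainly in S and G2. A knockdown that held cells there could favor red without directly affecting joining. However, the shift would have to be substantial. As a rough illustration, even if every G1 break gave green and every S/G2 break gave red, halving the ratio would require the S/G2 share to rise from 50% to about 67%. Since end joining also operates in S and G2, the real shift would need to be larger. Normal proliferation does not strictly exclude redistribution, but makes one this large unlikely, and ligase 4 is not needed for ordinary replication. Each cycling cell also encounters the nuclease over several days and several phases. A DNA content profile would be a simple confirmation, but the interpretation need not wait for it.

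The supported conclusion is that ligase 4 promotes end joining relative to homology-based repair at this break, with depletion shifting the balance about twofold toward homology. Two hairpins make an off-target explanation unlikely, and dark uncut cells show that the signal depends on cutting. The separate green and red frequencies would show whether joining fell, homologous repair rose, or both. The remaining green cells are compatible with residual ligase 4 and alternative end joining, so the result does not mean that ligase 4 performs only half of all joining.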